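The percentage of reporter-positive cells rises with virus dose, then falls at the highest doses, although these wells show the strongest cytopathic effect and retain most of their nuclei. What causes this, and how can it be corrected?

Most likely, the heavily infected cells are dying and leaking soluble reporter while their nuclei stay attached, so they score as negative. Virus-induced shutoff of protein synthesis can also dim them. Alternatively, rounded or fused cells may be out of focus or badly segmented.

Check the raw images first. If cells are bright but missed, refocus and measure reporter within the nuclear masks. If they're dark, stain for viral antigen, since antigen-positive, reporter-negative cells confirm undercounting. Adding a fixable dead-cell dye before fixation distinguishes leakage from shutoff.

The best correction is to read earlier, before cytopathic effect develops, so try half and three quarters of your current incubation. If the timing can't change, score antigen instead. If your virus fuses cells, you can also detect syncytia as clusters of nuclei and count those nuclei as infected even when dark, checking that uninfected wells show almost no clusters. Calculate titres only from the rising part of the curve, ideally below 30% positive.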